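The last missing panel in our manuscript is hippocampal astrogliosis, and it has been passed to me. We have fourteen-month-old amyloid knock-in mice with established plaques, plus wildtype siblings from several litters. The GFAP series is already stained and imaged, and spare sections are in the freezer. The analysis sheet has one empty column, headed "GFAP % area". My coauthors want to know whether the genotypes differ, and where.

Filling in that one column could make me report absent or reduced gliosis in mice with a strong focal response. Astrocytes beside plaques gather into GFAP-rich patches, while distant ones may lose enough GFAP to pull overall coverage below wildtype. Above all, I need clustered coverage alongside total coverage, broken down by subregion.

1. I'll choose seven or eight matched sections per mouse and outline the whole hippocampus, dentate gyrus, CA, and stratum lacunosum-moleculare.
2. I'll threshold the calibrated 8-bit images at one fixed value and record the positive area inside each outline.
3. On those same masks, I'll run ImageJ's Analyze Particles with size 1400–Infinity µm², unrestricted circularity, and Show set to Masks. I'll skip watershed, which splits clusters, and hole filling, which inflates them. The cutoff is a starting value for 40 µm sections at 10×, so I'll confirm on pilot images that it retains clusters and removes most single astrocytes, then fix it before comparing groups.
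4. I'll measure the retained area within the original outlines.
5. For each mouse and region, I'll calculate total coverage as 100 × Σ positive area / Σ region area, and clustered coverage as 100 × Σ retained area / Σ region area.
6. I'll compare genotypes on both, accounting for litter and multiple comparisons, and present them together.

Next I'll lay the masks over the originals. Normal astrocytes that touch can survive the filter, so wildtypes needn't score zero, but large surviving networks would send me back to the threshold and cutoff.

Higher clustered coverage with a level or lower total would point to focal astrogliosis. Before calling it plaque-associated, I'll co-stain the spare sections for GFAP and amyloid. Evidence for the reversal is thin, and most groups see total coverage rise, so I'll check that whatever I find holds at nearby settings.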